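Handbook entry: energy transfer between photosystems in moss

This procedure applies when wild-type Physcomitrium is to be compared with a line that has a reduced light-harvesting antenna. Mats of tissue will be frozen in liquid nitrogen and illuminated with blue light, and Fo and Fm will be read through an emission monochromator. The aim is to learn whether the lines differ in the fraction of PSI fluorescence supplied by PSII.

Fluorescence emitted directly by PSII into the PSI channel rises during induction just as spillover does. Redder detection need not help. In State 1 cucumber, spinach and Alocasia leaves, Fv/Fm reaches its low point near 750 nm, and apparent spillover increases beyond it. This is not established for moss or antenna mutants, so check both lines.

1. Pretreat all mats alike, because state can affect apparent spillover. In leaves, at least 30 minutes at 720 nm and 10 μmol m⁻² s⁻¹ induces State 1.

2. For each line, obtain the Fm spectrum and R = Fv/Fm at 690 nm and at 10 nm spacing over 730–780 nm. Try the minimum first, without assuming it is purest. Also report any customary channel with a higher R, so that the effect of the choice is visible.

3. Remove the direct PSII share of Fm, γ, using S = [R(λ)/R690 − γ]/(1 − γ). This requires purely PSII emission at 690 nm and steady intrinsic PSI fluorescence. Since γ is uncertain, list S over 0–0.20. That range suits leaves at 760 nm, and moss may fall outside it.

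4. To estimate each line's share, set γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI. Fit a, b and RI, the Fv/Fm of PSI, by least squares over 730–780 nm. Refit with a scaled quadratic derived from an isolated-PSII spectrum to test dependence on the assumed shape. Averaged templates with a vibronic shoulder fit poorly.

5. Reject fits that miss an observed trough, fail to put RI below every measured R, or put γ outside zero to R(λ)/R690. Accepted fits show consistency only, because they assume a PSII tail and wavelength-independent Fv/Fm for each photosystem.

6. Assign γ separately to each line, since one value for both cannot overturn their ranking. Report a difference in spillover only when it holds with separate shares.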